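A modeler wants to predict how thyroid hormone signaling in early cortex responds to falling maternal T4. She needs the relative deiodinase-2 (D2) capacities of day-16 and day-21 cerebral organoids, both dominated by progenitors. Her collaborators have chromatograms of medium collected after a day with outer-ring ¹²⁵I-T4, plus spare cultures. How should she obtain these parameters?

T3 in medium equals T3 made, minus T3 retained, minus T3 degraded. Progenitors possibly retain it, and their deiodinase-3 degrades it, so this difference can approach zero despite substantial D2.

Remove retention by sonicating the organoids and extracting the entire reaction. Suppress degradation with competing unlabeled T3, initially 10 nM. Incubate with tracer, 1–2 nM T4 and 20 mM dithiothreitol, then chromatograph. Half the converted label becomes iodide, so within the linear range:

Activity = 2 × blank-corrected T3 count fraction × pmol T4 ÷ (mg protein × hours).

Compare ages at identical T4 concentrations.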